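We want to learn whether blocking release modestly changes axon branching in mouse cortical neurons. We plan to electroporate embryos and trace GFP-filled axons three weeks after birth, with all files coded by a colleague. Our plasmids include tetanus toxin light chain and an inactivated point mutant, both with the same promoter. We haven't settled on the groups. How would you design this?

Observer bias is what most people would raise, but your coded files take care of it. My concern is the ready-made control in your plasmid box, which is presumed silent although it still puts something into the cell. If such a control shares even part of the treatment's effect, zero gets set in the wrong place and the effect shrinks.

People who study RNA splicing meet this with published "neutral" inserts, which can contain an overlooked motif that suppresses a splice site. Measured against one of those, real suppressors appear to do nothing.

Your mutant could do likewise. If it pushed branching toward the toxin phenotype, a modest change might be written off as none. I can't say that it does so in mice, so this calls for a check.

The warning comes from Drosophila, where the "inactive" toxin IMPTNT-V can slightly alter branching, at least in one interneuron, and may retain some activity. Use three groups: GFP alone, GFP with the mutant, and GFP with active toxin. Match the electroporation age and total DNA, making up the difference with empty vector. Estimate all three pairwise differences with confidence intervals. Toxin against GFP gives the total change, mutant against GFP gives the control's own effect, and toxin against mutant gives what the active enzyme adds.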